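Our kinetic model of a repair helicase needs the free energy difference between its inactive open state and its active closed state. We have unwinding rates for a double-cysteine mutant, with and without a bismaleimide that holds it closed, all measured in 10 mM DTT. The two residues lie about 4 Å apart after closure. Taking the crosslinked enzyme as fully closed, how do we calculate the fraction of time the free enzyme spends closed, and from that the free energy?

The natural first move is to divide the untreated rate by the crosslinked rate and call that the closed fraction, p. Consider, however, what the untreated tube contains. Closure brings the thiols close enough to form a disulfide, which may persist in 10 mM DTT. Expect some fraction f to be locked already.

Let closed enzyme have activity L, so that free enzyme has activity pL. If activities add and both locks work equally well, the measured ratio is

r = [fL + (1 − f)pL]/L = f + (1 − f)p.

Thus r cannot fall below f, and apparent activation, 1/r, cannot exceed 1/f. With half the molecules locked, closure never looks unfavorable, however rare it really is. One ratio cannot separate f from p, so you must drive f toward zero. DTT opens disulfides but spares bismaleimide links, and any inhibition shared equally cancels in r. The procedure follows from this.

1. Make the reference by reducing thoroughly, removing reductant and crosslinking immediately, since maleimides require free thiols.
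2. Design for locked activity in both tubes, trying 10–500 nM enzyme and sampling within the first minute.
3. Measure both, plus wild type, at 0, 10, 25, 50, 100 and 150 mM fresh DTT. A decline unique to untreated mutant indicates falling f.
4. Select the lowest concentration and incubation time that bring r to a low plateau. An untested starting point is 100 mM, pH 8, for 30–60 minutes at room temperature.
5. Maintain that concentration in both assays to prevent reoxidation. If it is not tolerated, substitute a single-cysteine variant.
6. Verify reduction under assay conditions by acid quenching, denaturing alkylation and mass spectrometry.

Then take p as the plateau ratio and calculate ΔG(closing) = −RT ln[p/(1 − p)]. Reaching the plateau may take over 50 mM DTT, but that guidance rests on indirect evidence from one helicase, so rely on your own curve.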